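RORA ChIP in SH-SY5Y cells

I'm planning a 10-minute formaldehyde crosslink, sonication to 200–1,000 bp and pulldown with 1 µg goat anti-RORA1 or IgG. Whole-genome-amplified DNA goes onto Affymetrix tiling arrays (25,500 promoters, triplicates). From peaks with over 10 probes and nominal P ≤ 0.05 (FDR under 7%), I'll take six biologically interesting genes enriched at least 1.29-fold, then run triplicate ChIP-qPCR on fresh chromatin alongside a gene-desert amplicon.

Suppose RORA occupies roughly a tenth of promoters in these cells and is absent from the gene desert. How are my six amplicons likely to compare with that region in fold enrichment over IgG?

Promoters differ from a gene desert in more than RORA occupancy. Open chromatin shears readily and can stick nonspecifically during pulldown. Dividing by IgG at each amplicon largely cancels differences in fragment abundance and amplification, although stickiness peculiar to the anti-RORA antibody remains. To explain these candidates entirely, however, that bias would have to distinguish them from thousands of other promoters, roughly nine-tenths of them unbound. It could inflate the contrast with the desert, but is less likely than real binding to account for most peaks.

Selection is the other concern. Whole-genome amplification adds noise, and a 1.29-fold threshold admits marginal peaks. Yet an FDR below 7% implies roughly 0.4 false calls among six, perhaps somewhat more if the weakest peaks are chosen. Fresh, unamplified chromatin removes the amplification error, and arrays often compress enrichment, so qPCR values need not shrink.

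Most likely, five or all six amplicons will show greater enrichment over IgG than the gene desert, by modest to severalfold margins, with perhaps one near background. The desert should lie near one, or somewhat higher if the specific antibody carries down more bulk chromatin. An active promoter without an array peak would show how much of the margin is general promoter background.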